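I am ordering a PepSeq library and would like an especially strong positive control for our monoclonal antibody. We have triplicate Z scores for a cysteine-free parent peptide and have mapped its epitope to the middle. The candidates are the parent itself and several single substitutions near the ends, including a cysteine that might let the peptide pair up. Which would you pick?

Keep the parent as your control. In PepSeq, a lone cysteine tends to reduce enrichment even far from the epitope, so expect a loss instead of an avidity gain from pairing. Other flanking changes can raise or lower Z substantially, with no dependable trend by amino acid, so measure them before adopting one.

Only a few antibodies support this expectation. To check yours, place cysteine at several flanking positions in separate variants and run them in triplicate. Take the median of variant Z divided by parent Z. A value below one indicates a penalty.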